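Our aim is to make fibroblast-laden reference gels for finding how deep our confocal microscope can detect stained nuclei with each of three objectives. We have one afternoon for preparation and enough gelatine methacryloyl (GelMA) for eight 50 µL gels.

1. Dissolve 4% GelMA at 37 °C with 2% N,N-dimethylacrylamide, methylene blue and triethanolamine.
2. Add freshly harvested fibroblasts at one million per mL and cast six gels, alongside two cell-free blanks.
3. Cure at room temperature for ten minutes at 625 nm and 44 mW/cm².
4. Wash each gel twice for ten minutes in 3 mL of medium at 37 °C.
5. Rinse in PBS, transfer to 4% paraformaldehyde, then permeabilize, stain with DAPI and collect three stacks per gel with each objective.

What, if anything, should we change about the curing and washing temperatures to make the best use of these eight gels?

At room temperature, a GelMA gel can be held together both by covalent links made by the light and by gelatine helices that form on cooling. A cast that looks solid after ten minutes could owe much of its firmness to the helices, and those melt at 37 °C. The first warm wash would then leave only the chains that had joined the covalent network.

I am not sure that would be enough here. Four percent is a low GelMA concentration, and methylene blue with triethanolamine is a fairly slow initiator that must contend with oxygen in a small drop. Dimethylacrylamide should help connect the chains, and about 26 J/cm² is a substantial dose, so the cure may be adequate. But living cells can reduce methylene blue to its colourless form, so even a blank that held together warm would not guarantee the six cellular gels.

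Complete dissolution would cost the whole batch. Partial loss could be more misleading, because a gel that swelled or shed its poorly cured regions would lose or spread out its nuclei. The last visible nucleus might then mark the end of the sample rather than the limit of the objective.

Curing at 37 °C would avoid the false appearance of setting, but I would expect a weaker gel, since helices bring the reactive groups together. It would also give the fibroblasts longer to sink, when you need them spread through the depth.

I see little that warm washing buys. The cells are about to be fixed, and twenty minutes at room temperature should leave their nuclei intact, so longer-term toxicity hardly matters either. Dye and monomer will still diffuse out, though somewhat more slowly. Paraformaldehyde should then reinforce the gel through its remaining amines, but it arrives too late to protect it during the washes.

I would keep the room-temperature cure and move both washes to room temperature, ideally about 20 °C, using PBS and fixative that are no warmer. I am fairly confident this gives the best chance of keeping all eight. As the one precaution, take a single cell-laden gel through the first wash before immersing the rest, so that they can have more light if it softens.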